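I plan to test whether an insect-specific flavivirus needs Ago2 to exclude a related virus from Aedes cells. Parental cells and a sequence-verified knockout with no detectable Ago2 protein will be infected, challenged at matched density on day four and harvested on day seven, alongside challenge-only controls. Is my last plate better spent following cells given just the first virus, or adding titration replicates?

Residual Ago2 is the usual worry, but your knockout's validation covers that. More important is that you are scoring an absence after a long treatment. Injury builds with time, and failing cells stop doing everything, including the thing under study. In cultured sensory neurons, a protein fragment used to displace the scaffold AKAP9 suits short experiments but reduces survival over days, so deaths can be scored as blocked axon regrowth.

Your week of infection could likewise turn cell loss into apparent exclusion, hiding a real need for Ago2.

Spend the plate on the first virus alone. Without RNA interference, a normally benign flavivirus can cost mosquito cells more than half their viability by day four, which probably explains their very low challenger titres. Matched densities and agreeing challenge-only controls don't exclude this. Use microscopy and MTT on days three, four and seven, calculating 100 × infected signal / mock signal within each line. If the knockout fares worse, report probable cytopathic suppression, and make no claim that Ago2 isn't required.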